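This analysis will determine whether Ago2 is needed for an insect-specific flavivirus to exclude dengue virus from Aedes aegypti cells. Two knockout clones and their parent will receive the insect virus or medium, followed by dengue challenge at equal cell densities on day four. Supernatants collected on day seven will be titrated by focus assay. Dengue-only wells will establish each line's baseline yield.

Inference about Ago2 will require comparable viability, because the first virus may injure knockouts and mimic exclusion despite equal densities and baselines. Parallel wells given only that virus will undergo microscopy and MTT through day seven. Each line's viability, 100 × infected signal / mock signal, will accompany its exclusion score, log10(dengue-only titre / pre-infected titre). Stronger suppression with poorer viability will be classed as probably cytopathic. If viability is poorer or unmeasured, we will not call Ago2 dispensable or inhibitory, since injury could conceal loss of normal exclusion.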